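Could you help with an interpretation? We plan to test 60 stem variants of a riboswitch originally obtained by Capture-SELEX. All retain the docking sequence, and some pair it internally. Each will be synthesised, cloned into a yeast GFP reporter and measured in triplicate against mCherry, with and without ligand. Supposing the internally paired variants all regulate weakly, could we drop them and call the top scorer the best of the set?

Yes. Declaring a winner among differently folded molecules does call for care, because a recovery step that favours some folds can remove contenders before they are judged. During Capture-SELEX, RNAs that tie up their docking sequence miss the capture oligonucleotide and are washed out, however well they regulate. That is why a search for maximum regulation should also screen late column pools for outliers.

But this bias needs the candidates to pass through capture, and yours never will. Each reaches yeast as its own construct, so weak regulation would be a direct measurement of that variant.

Divide normalised expression without ligand by that with ligand, rank all 60, and take the best forward. No column selection is needed.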